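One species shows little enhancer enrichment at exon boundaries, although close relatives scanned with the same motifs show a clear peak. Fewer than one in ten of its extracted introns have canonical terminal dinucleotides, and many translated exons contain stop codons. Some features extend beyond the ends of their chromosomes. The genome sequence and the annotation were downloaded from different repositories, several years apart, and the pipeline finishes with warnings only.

The annotation almost certainly belongs to a different assembly version from the genome sequence. Features cannot run past chromosome ends in a matched pair, and about 99% of introns should have canonical ends. The pipeline is extracting largely the wrong sequence, so the missing peak says nothing about this species' biology.

To confirm, compare the assembly name or accession in the annotation header with that of the FASTA, and check chromosome lengths against the FASTA index. A strand or off-by-one error could also spoil splice sites, but would not explain substantial overhangs.

Download the genome and annotation together from one Ensembl or NCBI release, then rebuild all indexes and extracted sequences. If the existing annotation is essential, fetch the archived assembly it was built on. If the existing genome is essential, transfer the genes with Liftoff from that original assembly. Do not just retain the introns that look canonical, since some will match by chance.

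Before rescanning, require no out-of-range features, at least 98% or so canonical introns, and very few internal stops in complete coding sequences. Make those checks fatal errors and run them on the relatives too. The peak will probably return once the files match.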